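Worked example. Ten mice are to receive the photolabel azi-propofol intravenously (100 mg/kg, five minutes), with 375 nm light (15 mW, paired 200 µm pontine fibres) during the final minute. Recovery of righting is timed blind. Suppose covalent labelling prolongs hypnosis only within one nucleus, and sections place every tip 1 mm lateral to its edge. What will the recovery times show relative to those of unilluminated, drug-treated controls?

The drug reaches the whole brain, so the light determines where labelling occurs. Taking 15 mW through a 200 µm core gives about 480 mW/mm², or roughly 3,000 J/cm² over a minute. A diazirine needs on the order of 1 J/cm² for substantial photolysis, so activation saturates near the tip, and scattered light could extend labelling beyond the direct beam.

Against this, 375 nm light is strongly scattered and absorbed by haemoglobin, with an attenuation length of roughly 0.1 to 0.2 mm. The fibres also point past the nucleus. Attenuation and geometric spreading leave very roughly 0.01 to 1 J/cm² at its nearest edge, and about tenfold less a few tenths of a millimetre inside. Some photolysis at the margin is therefore possible. Prolonging hypnosis, however, requires adducting enough receptors across the nucleus, and only a fraction of activated, bound molecules attach productively. That is unlikely at these doses, although a smaller miss would be less secure.

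Recovery times should therefore be about the same as in unilluminated, drug-treated controls. Labelling will be concentrated around the tips, where it does not prolong hypnosis, and righting will return as free drug redistributes and clears.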